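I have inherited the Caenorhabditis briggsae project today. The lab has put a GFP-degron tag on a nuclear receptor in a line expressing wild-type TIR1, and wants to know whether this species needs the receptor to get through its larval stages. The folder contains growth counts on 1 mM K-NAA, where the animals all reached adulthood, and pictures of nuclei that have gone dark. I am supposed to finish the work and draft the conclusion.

The usual move is to accept normal growth once GFP disappears, but that could miss a requirement. In C. elegans, one auxin can cause arrest where the other does not, and imaging cannot predict which is stronger. I don't know whether that extends to C. briggsae, so I will check.

I will plate this line and its TIR1-only parent separately on 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium. With healthy controls, repeatable arrest on either auxin shows a requirement. I will accept a negative only if both give normal development and verified depletion.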